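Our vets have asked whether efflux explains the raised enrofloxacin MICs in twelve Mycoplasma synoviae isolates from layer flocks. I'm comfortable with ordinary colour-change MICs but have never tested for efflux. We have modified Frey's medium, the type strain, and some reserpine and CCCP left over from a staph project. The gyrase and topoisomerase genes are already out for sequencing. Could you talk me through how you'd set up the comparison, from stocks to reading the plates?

I would run your usual colour-change MIC with and without each inhibitor, after finding doses the organism tolerates. Target mutations are the likelier explanation, so interpret the results alongside the sequences.

1. Dissolve reserpine at 10 mg/mL and CCCP at 10 mM in DMSO, and freeze single-use aliquots in the dark. Replace old solutions of uncertain history. Make enrofloxacin as usual.

2. Grow, aliquot, freeze and titrate each culture, so every run starts at 10³ to 10⁵ colour-changing units/mL, ideally about 10⁴. Use one batch of Frey's with fresh NAD, since serum binding affects inhibitor activity.

3. Test each inhibitor alone in twofold steps, from 40 down to about 1 µg/mL reserpine and from 50 µM CCCP, with matched DMSO controls. Watch for reserpine precipitating. Choose the highest dose, no more than a quarter of its MIC, that does not delay colour change. The customary 20 µg/mL reserpine may be too much: it inhibits growth of M. hyopneumoniae, where 5 µg/mL can spare growth and still lower macrolide MICs. M. synoviae may differ, so check your field isolates as well as the type strain.

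4. Set up parallel enrofloxacin rows, roughly 0.016 to 32 µg/mL, containing solvent, reserpine or CCCP. Keep DMSO equal and at or below 0.5%. Include the type strain, and run duplicates on three days.

5. Give every plate growth, solvent, inhibitor-only and sterile controls, plus uninoculated medium with inhibitor as a colour reference. Seal tightly and incubate at 37 °C.

6. Check two or three times daily, and read each series when its own antibiotic-free control changes colour. If the inhibitor control lags noticeably, lower the dose, because slowed acid production mimics a lower MIC.

A reproducible fall of at least fourfold, exceeding any shift in the type strain, supports an efflux contribution. Twofold is within assay noise. A shift with CCCP alone is weaker evidence, because it disturbs the cell's energetics generally.

If there is no shift and you find known parC or gyrA substitutions, tell the vets that target changes are the best explanation, although a negative inhibitor test cannot exclude efflux. For isolates with a shift, or MICs higher than their mutations explain, follow up with a fluoroquinolone accumulation assay.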